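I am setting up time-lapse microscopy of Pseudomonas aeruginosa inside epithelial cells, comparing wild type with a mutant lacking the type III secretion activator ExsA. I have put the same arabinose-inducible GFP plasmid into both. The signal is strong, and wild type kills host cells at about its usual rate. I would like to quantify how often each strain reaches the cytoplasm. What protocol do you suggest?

Switch wild type to a GFP reporter driven by a type III secretion promoter, and use arabinose only for the mutant, where that promoter stays silent. Inducing your current plasmid can weaken secretion and cytoplasmic spread, drawing wild type toward the mutant's vacuolar pattern. Host killing can look normal while this happens.

The evidence is narrow, covering one construct in one background, so begin with a pilot. Score wild-type spread with each label. Then compare secreted proteins on a density-normalized gel after triggering with 2 mM EGTA, testing all four combinations of plasmid and arabinose. Keep your present design only if neither readout suffers.

For the movies, use ten bacteria per cell. Introduce 200 µg/mL amikacin with propidium iodide at 3 hours, and bring mutant wells to 1% L-arabinose half an hour later. Collect hourly frames from 4 to 20 hours. Score location in invaded, dye-negative cells, without comparing intensities.

When you write this up, specify that the wild-type figures describe bacteria expressing the secretion system, since nonexpressing vacuolar bacteria remain dark.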